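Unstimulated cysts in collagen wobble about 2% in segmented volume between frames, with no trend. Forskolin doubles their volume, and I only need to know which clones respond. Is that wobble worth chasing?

No. A doubling is about fifty times your wobble, so it won't affect which clones you call responders. A 2% change in volume corresponds to less than 1% in radius, which slight focus shifts or boundary pixels in the segmentation can easily produce.

Keep your settings and run the screen:

1. Normalize each cyst to the mean of three or so baseline frames.
2. Measure fold change at one fixed time after forskolin, alongside a matched DMSO control.
3. Compare clones by the median of roughly 10 to 20 cysts, using a cutoff chosen beforehand, such as 20% swelling above vehicle.

Glance at the movies before calling a clone negative, since a cyst that swells, ruptures and deflates can look unresponsive at the endpoint.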